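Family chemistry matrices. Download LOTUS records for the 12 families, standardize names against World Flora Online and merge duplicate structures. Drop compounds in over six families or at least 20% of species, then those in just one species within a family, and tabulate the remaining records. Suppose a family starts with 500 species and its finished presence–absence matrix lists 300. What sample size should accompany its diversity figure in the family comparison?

I first need to account for the 200 missing species. Assuming the 500 are accepted names after standardization, these are species whose every recorded compound was either widespread or unique to them within the family. Because the matrix is tabulated from the surviving records, such species get no row at all. That also settles whether some of the 300 might be empty rows inflating the count: built this way, each has at least one retained compound, shared with another family member.

Then I ask whether the loss undermines the comparison. Three hundred species are ample for estimating something like mean dissimilarity, but the missing 40% aren't a random sample. They will tend to be thinly studied species and those with only commonplace or unique recorded chemistry. If another family keeps 90% of its species, the two figures cover quite different shares of their families. That affects what the figure represents, but it doesn't change how many species went into it. Quoting 500 would credit the estimate with 200 species that contributed no rows, and would understate a simple standard error by roughly a quarter.

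I would report n = 300 species, adding that these are 300 of 500 with LOTUS records, or 60% retained, and give the same information for each family. The figure describes diversity among species with retained compounds, and 300 is also the number to use for any weighting or subsampling to a common size.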